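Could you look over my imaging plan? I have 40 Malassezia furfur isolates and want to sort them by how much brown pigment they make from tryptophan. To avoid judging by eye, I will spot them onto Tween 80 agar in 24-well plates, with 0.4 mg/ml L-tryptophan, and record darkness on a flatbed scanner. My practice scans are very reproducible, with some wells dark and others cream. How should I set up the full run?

Keep the scanner, but change the agar. At this dose, Tween 80 agar can leave capable producers cream, because browning depends on strain, carbon and inorganic sulfur as well as nitrogen. Fill the wells with peptone-free mDixon: 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. Compare each isolate with its own tryptophan-free well. Nobody knows how often isolates are misclassified, so rescan any pale ones on a glucose, salts and lipid medium containing sulfate before calling them weak.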